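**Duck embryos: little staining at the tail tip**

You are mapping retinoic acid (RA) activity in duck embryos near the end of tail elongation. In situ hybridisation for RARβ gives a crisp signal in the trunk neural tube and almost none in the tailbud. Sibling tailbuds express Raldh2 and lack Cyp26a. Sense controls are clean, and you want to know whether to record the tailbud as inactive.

The pale region expresses the enzyme that makes RA and lacks the one that destroys it, while your only positive control lies in another tissue. Trunk staining proves that the probe works. It cannot show that tailbud cells switch on RARβ when they receive RA, so do not record them as inactive yet.

In the late chick tailbud, RARβ stays weak despite active signalling, and Crabp2 reveals the activity. Crabp2 has response elements with repeats spaced by one or two bases (DR1/DR2), whereas RARβ uses DR5. Different receptor combinations may read them, although this is unproven. For duck, treat Crabp2 as a candidate and test it.

1. Make an antisense probe covering the duck Crabp2 coding region. Confirm that the template is not Crabp1.
2. Stain stage-matched siblings for Crabp2, RARβ, Raldh2 and Cyp26a.
3. Cut medial sagittal, lateral sagittal and transverse sections. Score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately.
4. Culture matched tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), the synthesis inhibitor disulfiram (1-10 µM), or all-trans RA (100 nM). These are chick doses, so check that the explants stay healthy.
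5. Stain for both targets, developing treated and control specimens together.
6. Keep a target only if its tailbud staining falls under inhibition. This is the deciding step. Added RA should strengthen the stain, but induction alone does not show that normal expression depends on RA. Use several explants per condition, since even in chick about a quarter may show no clear reduction with antagonists.

Draw the map from whichever target passes. If neither does, record activity as undetermined. The chick evidence is qualitative and rests on small samples, Crabp2 may have its own blind spots, and neither stain measures RA concentration.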